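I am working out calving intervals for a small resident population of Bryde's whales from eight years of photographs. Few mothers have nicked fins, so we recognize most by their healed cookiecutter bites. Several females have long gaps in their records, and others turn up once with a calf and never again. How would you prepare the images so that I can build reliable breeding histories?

Most people would first filter for close, broadside shots of the entire fin. That can lose sightings of mothers and lengthen apparent intervals, because pitted scars sometimes read best obliquely. Instead, save any image with discernible marks, regardless of angle, distance, or whether the fin appears. Judge it by focus and contrast, and put angle and fin visibility into a separate score used solely for fin matching. Then search the gap years again. Support for this is only qualitative, so tally the confirmed resightings that the restored images add.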